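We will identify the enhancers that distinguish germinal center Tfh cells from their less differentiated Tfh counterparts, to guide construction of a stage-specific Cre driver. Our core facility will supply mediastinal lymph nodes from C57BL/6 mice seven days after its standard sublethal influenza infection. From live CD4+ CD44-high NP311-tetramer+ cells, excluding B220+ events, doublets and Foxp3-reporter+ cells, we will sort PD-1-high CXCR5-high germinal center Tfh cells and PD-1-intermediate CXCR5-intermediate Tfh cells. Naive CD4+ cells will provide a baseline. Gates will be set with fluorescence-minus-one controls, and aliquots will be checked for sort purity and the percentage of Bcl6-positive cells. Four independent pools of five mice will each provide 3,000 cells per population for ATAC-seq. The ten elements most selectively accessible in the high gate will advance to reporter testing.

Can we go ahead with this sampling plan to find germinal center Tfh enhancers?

The comparison depends on the high gate containing cells that have actually become germinal center Tfh cells. Seven days after primary influenza infection, germinal centers in the mediastinal node are expected to be only beginning to form. T cells can already express abundant PD-1 and CXCR5 at the follicle border, so a convincing high population could consist largely of recently stimulated precursors, although results on this differ between laboratories.

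The design handles several other risks well. Excluding B220-positive events and doublets limits B cell chromatin from conjugates, the Foxp3 reporter removes follicular regulatory cells, and the tetramer holds antigen specificity constant. Four independent pools of 3,000 cells should be adequate for finding large differences with low-input ATAC-seq.

The proposed checks do not establish stage, however. Fluorescence-minus-one controls distinguish staining from background, and purity checks show only that cells fall within the chosen gate. Bcl6 is induced before germinal center entry, so both populations could be largely positive. The naive baseline cannot distinguish early Tfh differentiation from later maturation either. Every check could therefore pass while the ten leading elements reflect strong antigen signaling or early commitment.

That risk is especially costly for a Cre driver. Recombination is permanent, so an enhancer active in precursors would also mark descendants that never enter a germinal center. Meanwhile, elements that open only with sustained residence could be missed altogether.

I would not approve the day seven collection as written. Move the harvest to about day fourteen, when germinal centers should be established, and sort both populations from the same pools with the existing controls. Before committing the twenty mice, use a small pilot at that time to confirm in node sections that CD4 cells lie within GL7-positive, IgD-low germinal centers. The high gate will still be an enrichment for residents, but a much more credible one. I am fairly confident that day seven is too early for this purpose, and less sure of the best later day under this facility's infection conditions.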